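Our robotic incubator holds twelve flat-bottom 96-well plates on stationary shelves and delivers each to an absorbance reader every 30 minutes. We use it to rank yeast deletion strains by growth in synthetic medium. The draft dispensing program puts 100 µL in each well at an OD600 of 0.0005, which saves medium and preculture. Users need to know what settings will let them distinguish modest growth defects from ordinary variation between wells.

Revise the program as follows before screening.

1. Raise the starting OD600 to about 0.01, based on a cuvette reading of log-phase cells. This matters most. Yeast on stationary shelves sink and multiply where they land, and a sparse seeding produces isolated microcolonies. The beam covers only part of each floor, so wells with nearly equal cell numbers can yield different curves. A continuous lawn removes this dependence on position.
2. Dispense 200 µL. Shallower cultures tend to pile up at the center and rim, probably from sloshing during transport.
3. Leave the reader's shaker off, because simple agitation can gather cells into clumps.
4. Send a pilot plate through the robot with several densities, each in at least four wells. The suggested settings have limited support and may need adjusting for this equipment.
5. Examine the floors the next day, since the pattern identifies the remedy. Add cells for separate colonies, add volume or reduce reads for mounds, and mix more gently and thoroughly for hollow centers.
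6. Adopt the lowest density giving both even coverage and superimposed curves, so that colony placement cannot pass for a growth defect.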